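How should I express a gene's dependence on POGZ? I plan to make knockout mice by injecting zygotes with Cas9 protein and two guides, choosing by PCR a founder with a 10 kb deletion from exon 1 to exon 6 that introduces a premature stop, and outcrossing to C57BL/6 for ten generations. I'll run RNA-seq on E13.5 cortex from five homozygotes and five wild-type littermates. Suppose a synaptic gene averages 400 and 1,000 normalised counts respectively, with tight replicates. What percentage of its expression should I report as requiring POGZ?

Let's follow a cortical progenitor in a homozygous embryo. It inherits two deleted copies, with founder mosaicism and most unlinked off-target changes long since bred away. Could it still make useful POGZ? It might transcribe the remaining exons, but it would need to start translation downstream and produce a stable, functional shortened protein in appreciable amounts. After a deletion this large with a premature stop, loss of function is the likelier outcome. Residual RNA alone would not overturn that, and a C-terminal antibody would check for protein.

Now our cell divides, and its daughters begin differentiating and switching on synaptic genes, all without POGZ. A brief, cold dissection shared with littermates should change little, but those preceding days count. Our gene could be lower within each neuron, or there could be fewer neurons mature enough to express it. For composition alone to explain the result, we would need the expressing fraction to fall by about 60%. That would be conspicuous across other neuronal markers in the same RNA-seq, and we have no reason to assume so large a shift.

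We therefore take wild type as our reference and calculate (1,000 − 400)/1,000, giving 60%. We can report that about 60% of the gene's normal expression in E13.5 cortex depends on POGZ, directly or indirectly, with 40% remaining in the knockout. That corresponds to a log2 fold change of about −1.32.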